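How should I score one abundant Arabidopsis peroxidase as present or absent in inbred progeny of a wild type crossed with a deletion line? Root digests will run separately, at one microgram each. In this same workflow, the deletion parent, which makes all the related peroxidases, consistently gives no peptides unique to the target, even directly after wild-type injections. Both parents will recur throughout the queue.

With a family this large, the question is what a true negative looks like. In some labs, samples lacking a gene yield several of its unique peptides, possibly through carryover or confusion with relatives. Counting to two then overcalls presence, and you have to distinguish strong, nearly complete coverage from faint patches.

Other labs see no such background, and the way to find out is to run a known negative. Yours has the relatives, follows positive injections, goes through the same workflow and still gives nothing. That is the condition under which simple counting works.

Use the usual two unique peptides for presence, and report progeny with none as having no detectable protein.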